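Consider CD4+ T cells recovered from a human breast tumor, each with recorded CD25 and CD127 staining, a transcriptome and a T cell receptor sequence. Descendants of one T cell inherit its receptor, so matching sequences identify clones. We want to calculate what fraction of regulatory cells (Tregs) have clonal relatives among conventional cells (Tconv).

Let a be the fraction of CD25+CD127-low Tregs with relatives among CD25-negative cells. Let b be the additional fraction whose only outside relatives are CD25+CD127+. Blood-style gating calls both groups Tconv, giving a + b.

However, tumor CD25+CD127+ cells can resemble activated Tregs. An entirely Treg-like clone can then straddle the CD127 boundary and contribute to b, creating apparent lineage overlap even when a is zero.

Therefore, keep three populations and report a and b separately for each patient. Evidence is limited, so compare FOXP3, CCR8, LAYN and CTLA4 across all three.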